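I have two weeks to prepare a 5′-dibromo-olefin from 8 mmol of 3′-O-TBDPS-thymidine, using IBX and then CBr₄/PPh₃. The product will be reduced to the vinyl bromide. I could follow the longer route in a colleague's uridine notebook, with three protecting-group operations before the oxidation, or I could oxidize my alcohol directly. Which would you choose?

Generating an aldehyde near an exposed group does call for thought, since some ring shapes may let the two combine. Your colleague's detour probably addresses this. Uridines with 2′-methoxy or 2′-fluoro groups give mostly polar material unless N3 is benzoylated, perhaps because those substituents bring base and aldehyde together.

You have thymidine, though, which lacks that substituent and is known to undergo both steps with its base unprotected. The extra operations would only cost you time and material.

Oxidize directly with 2.5 equivalents of IBX in acetonitrile at 85 °C, behind a shield. Filter cold, coevaporate, and add the crude aldehyde to 2 equivalents of CBr₄ premixed with 4 of PPh₃.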